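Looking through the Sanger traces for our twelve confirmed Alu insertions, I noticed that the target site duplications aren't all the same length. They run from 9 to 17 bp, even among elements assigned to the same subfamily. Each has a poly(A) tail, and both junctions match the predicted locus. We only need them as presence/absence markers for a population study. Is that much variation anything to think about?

No, that's normal. Target site duplications are typically about 7 to 20 bp long. Their length depends on the distance between the two staggered nicks made during each L1-mediated insertion, so members of one subfamily aren't expected to match.

With poly(A) tails and both junctions confirmed, your twelve are fine to use as presence/absence markers. Go ahead and genotype with flanking primers, including a known heterozygote in each run, because the shorter empty allele amplifies preferentially and can make heterozygotes look like non-carriers.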